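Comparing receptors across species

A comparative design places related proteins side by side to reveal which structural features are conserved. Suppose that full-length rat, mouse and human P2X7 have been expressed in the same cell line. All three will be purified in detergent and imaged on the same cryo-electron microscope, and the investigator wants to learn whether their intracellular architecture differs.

Identical extraction seems the fairest control, yet it can create a misleading species difference. With 40 mM dodecyl maltoside, 8 mM cholesteryl hemisuccinate (CHS) suffices for the rodent proteins, whereas human P2X7 may show only its extracellular and membrane-spanning regions clearly. Hold the detergent constant and solubilize the human sample with about 17 mM CHS. The rodent samples need no increase. Because the evidence for this figure is qualitative, use 3D classification to count complete particles. If intact human protein still lacks intracellular density, reconsider its sterol supply before calling it more flexible.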